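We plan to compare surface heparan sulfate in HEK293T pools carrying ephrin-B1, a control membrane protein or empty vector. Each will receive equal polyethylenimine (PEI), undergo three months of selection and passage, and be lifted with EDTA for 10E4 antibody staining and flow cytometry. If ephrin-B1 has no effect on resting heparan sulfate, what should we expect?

Many would worry about trypsin stripping the proteoglycans, but you are harvesting with EDTA.

A subtler question is whether a treatment given to every group acts on the quantity being measured. If it does, anything that softens its action can seem to have an effect of its own. PEI depletes surface heparan sulfate, and in transient transfections ephrin-B1 can outstain equally dosed controls, probably by limiting that loss. Such experiments need untreated cells and a delivery reagent shown to leave staining intact.

For that to happen, however, the controls must still be depleted when you stain them. Yours will have spent three months dividing and replacing their surface proteoglycans since they last met PEI, leaving no loss to protect against.

Expect all three to stain alike, within the variation between independently made pools. Go ahead as planned, and use the empty-vector pools' background-subtracted median fluorescence as your resting baseline.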